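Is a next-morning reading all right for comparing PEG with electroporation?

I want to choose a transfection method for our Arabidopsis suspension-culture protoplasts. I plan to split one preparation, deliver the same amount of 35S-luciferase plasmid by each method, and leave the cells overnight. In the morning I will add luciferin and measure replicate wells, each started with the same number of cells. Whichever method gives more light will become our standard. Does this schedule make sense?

Yes, it does. The overnight wait causes trouble when you want to measure a response on top of a reporter's background. With cytokinin-inducible ARR5 luciferase in these cells, untreated wells are brighter by morning and the hormone adds much less, so that assay should be read from about six hours. Bright mock wells with little effect of treatment are a warning sign for other inducible reporters too.

Your plasmid uses the constitutive 35S promoter, and you are applying no inducer. You have no treated-minus-mock difference to lose. The light that would be unwanted background in a hormone assay is exactly what you want to compare, since your question is which method delivers more total expression. There is also no reason to add ARR2, whose role in the ARR5 assay is to enlarge the cytokinin response.

Give both sets the same interval after transfection, the same luciferin concentration and the same reader settings, and include untransfected cells as a blank. Read them in the morning as planned, and adopt the method that is consistently brighter across replicate transfections.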